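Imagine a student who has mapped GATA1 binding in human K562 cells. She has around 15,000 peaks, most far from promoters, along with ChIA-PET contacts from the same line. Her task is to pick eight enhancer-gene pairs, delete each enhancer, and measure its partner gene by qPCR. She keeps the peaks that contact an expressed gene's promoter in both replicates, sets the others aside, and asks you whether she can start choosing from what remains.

Now, when does setting peaks aside get you into trouble? It happens in gene set enrichment. There you are adding up evidence over hundreds of genes, and contact maps have so many holes that dropping unlinked peaks drains away your signal. For that job, you would use the links you had and hand every other peak to its nearest gene.

But look at what she is doing. She is choosing eight pairs to test one at a time. There is no enrichment statistic here to lose power. If she overlooks a thousand real enhancers, her experiment is just as good, whereas one wrong partner costs her weeks at the bench. Filling in nearest genes would only add less certain candidates. Strict evidence from her own cell line is exactly what she needs.

So tell her yes. She should rank the retained pairs by binding strength and contact support, choose eight that she can delete cleanly, and compare expression with control cells. A contact doesn't prove regulation, of course, and that is what her deletions will test.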